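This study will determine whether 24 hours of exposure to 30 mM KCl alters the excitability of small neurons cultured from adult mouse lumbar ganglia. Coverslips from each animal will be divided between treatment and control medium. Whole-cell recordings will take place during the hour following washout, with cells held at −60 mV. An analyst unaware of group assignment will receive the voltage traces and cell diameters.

Primary outcomes will be ramp rheobase (1 s ramps, 10 pA increments, 1 nA maximum) and the percentage of neurons firing to ramps, the latter assessed by Fisher's exact test. All cells will also undergo 1 s steps, with spikes tallied at one, two, three and four times step rheobase. Ramp failures with intact step responses will be retained as right-censored observations, because exclusion would underestimate any effect. Step rheobase will be secondary, since sudden depolarization can apparently outpace sodium channel inactivation and preserve an initial spike despite diminished excitability.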